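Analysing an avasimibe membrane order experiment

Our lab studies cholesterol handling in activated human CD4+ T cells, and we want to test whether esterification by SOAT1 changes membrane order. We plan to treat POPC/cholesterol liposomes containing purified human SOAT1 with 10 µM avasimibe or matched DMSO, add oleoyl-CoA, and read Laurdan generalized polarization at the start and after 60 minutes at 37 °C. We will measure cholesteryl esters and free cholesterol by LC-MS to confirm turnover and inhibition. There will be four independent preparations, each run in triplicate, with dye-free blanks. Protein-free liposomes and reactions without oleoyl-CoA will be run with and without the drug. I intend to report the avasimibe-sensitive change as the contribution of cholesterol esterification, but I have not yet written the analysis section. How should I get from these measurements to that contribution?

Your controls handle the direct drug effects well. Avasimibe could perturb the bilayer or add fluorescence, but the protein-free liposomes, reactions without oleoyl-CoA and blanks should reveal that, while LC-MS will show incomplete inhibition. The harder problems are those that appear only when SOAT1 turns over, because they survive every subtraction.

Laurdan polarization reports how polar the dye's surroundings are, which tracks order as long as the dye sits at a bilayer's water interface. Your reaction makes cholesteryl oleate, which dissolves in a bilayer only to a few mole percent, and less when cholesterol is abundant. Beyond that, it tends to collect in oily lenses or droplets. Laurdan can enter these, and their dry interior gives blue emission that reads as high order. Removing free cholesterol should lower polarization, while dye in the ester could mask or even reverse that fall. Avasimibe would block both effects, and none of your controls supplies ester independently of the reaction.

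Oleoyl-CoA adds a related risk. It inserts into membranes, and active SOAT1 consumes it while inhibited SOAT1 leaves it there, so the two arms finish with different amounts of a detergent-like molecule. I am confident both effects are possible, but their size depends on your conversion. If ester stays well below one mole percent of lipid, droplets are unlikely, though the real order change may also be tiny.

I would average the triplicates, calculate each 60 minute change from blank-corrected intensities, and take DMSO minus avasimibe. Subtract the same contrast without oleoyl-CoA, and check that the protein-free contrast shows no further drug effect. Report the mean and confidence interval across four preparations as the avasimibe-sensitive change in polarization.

Can that change be credited to esterification? The attribution would be doubtful if avasimibe had another route to the signal, as it could in T cells, where other enzymes also shape the membrane. Your liposomes contain only one enzyme, purified SOAT1, and the subtraction already removes the drug's direct effect on the bilayer. Ester accumulation and oleoyl-CoA consumption are both parts of the reaction you are measuring, so you would need to separate them only to claim that cholesterol loss alone caused the shift.

Use the planned LC-MS to confirm that ester rises and free cholesterol falls with DMSO, and that avasimibe suppresses both changes. If inhibition is partial, the difference represents only the inhibited share of turnover. Give the mole percent of ester alongside the result, so that readers can judge whether a separate ester phase might add to the signal. With inhibition confirmed, go ahead and report the corrected difference as the net contribution of cholesterol esterification to Laurdan polarization in these liposomes.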